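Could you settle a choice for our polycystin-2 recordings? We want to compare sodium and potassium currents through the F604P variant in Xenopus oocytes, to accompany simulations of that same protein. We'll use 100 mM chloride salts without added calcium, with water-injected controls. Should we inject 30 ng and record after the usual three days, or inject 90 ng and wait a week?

Calcium block is the obvious concern, and your solutions already avoid it. The subtler question is whether a standard waiting period suits your protein, since anything that develops late looks inactive when scored early.

For that to mislead you, the current must emerge after recording day. Wild-type polycystin-2 does just this, with 90 ng yielding no detectable current at days 3–5 but a measurable one at day 7. People therefore reach for F604P as a substitute, which is unreliable because polycystin-1 can lower its inward current while raising wild-type current.

In your project, though, F604P is itself the subject, and this gain-of-function channel records well after an ordinary incubation. The heavier dose would cost you cells, as even 60 ng can kill most by day 5. Inject 30 ng and compare the two salts on day 3.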